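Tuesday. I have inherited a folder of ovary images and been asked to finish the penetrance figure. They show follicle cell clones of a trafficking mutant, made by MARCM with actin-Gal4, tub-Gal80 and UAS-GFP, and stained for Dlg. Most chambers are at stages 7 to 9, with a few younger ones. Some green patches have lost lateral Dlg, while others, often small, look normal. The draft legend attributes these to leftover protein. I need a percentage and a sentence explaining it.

Before I accept leftover protein, I need to know that those cells are mutant. From stage 6, cells still carrying Gal80 can express GFP, probably because actin-Gal4 gets too strong to repress. Counting everything green could make a complete defect look partial. Small patches could be either late clones or leaks, so size is no help.

I will therefore stage everything first and base the percentage on chambers younger than stage 6. The rest get labelled "genotype uncertain".

For stages 7 to 9, I need a new cross, marking clones by loss of ubiquitin-driven nuclear GFP. I will part the ovarioles gently with needles and pipette only after fixation, with 1000 µl tips. Even then, damaged cells can look healthy while losing GFP and Dlg, which is exactly my phenotype. Retained Armadillo or Bazooka would not clear them.

I will look for twin spots away from the naturally bright polar and stalk cells, and distrust patches with residual GFP or dim neighbouring nurse cells. Patches with condensed DNA and diffuse nuclear signal get excluded, though I do not know how much damage that catches. Identically handled ovaries that cannot make clones will show what my own hands produce.

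The leak itself is one laboratory's unquantified observation, so I should measure it stage by stage in matched flies without FLP, at the same temperature and with the same staining and imaging. Unshocked siblings could contain spontaneous clones. I will use a brightness cutoff only if it separates leaky cells from independently confirmed mutants.

With green fractions L in controls and G in stage-matched experimental chambers, the mutant fraction is roughly m = (G − L)/(1 − L), and the falsely labelled share of green cells is 1 − m/G. That assumes equal leakage and that every mutant is green.

Finally, I will compare penetrance between the two markers at matching stages. If the normal patches vanish, they were probably mislabelled. If they stay, perdurance is worth considering.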